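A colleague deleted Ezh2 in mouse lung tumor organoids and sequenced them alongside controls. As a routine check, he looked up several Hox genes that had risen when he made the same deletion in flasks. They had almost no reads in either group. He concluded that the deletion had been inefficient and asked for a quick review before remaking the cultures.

He should keep the cultures and blot for EZH2 and global H3K27me3. His check assumes that flasks predict organoids, but in lung adenocarcinoma, null organoids can retain H3K27me3 at Hox promoters and leave the genes silent, as they are in tumors. If the blots confirm deletion, he should report Hox as unexpressed, compare genotypes within the organoids, and look for induced lineage genes such as Foxp2. Since this pattern is known from just one model, he should also map H3K27me3 to confirm that Hox keeps it while the responders lose it.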